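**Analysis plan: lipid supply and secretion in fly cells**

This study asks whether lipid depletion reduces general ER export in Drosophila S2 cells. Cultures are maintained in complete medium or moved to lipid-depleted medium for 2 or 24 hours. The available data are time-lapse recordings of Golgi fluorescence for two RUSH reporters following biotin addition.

Golgi signal appears only after biotin uptake, unhooking and transport, so altered release could delay both reporters without any export defect. We will therefore add a ligand-released FKBP aggregate cargo and an endogenously tagged, trigger-free ERGIC-53 homologue, validating both in S2 cells. Such readouts can normalise during prolonged starvation while RUSH stays slow, but this is unestablished for lipid-depleted fly cells.

At each duration, we will estimate depleted-to-control ratios with confidence intervals separately by assay. General slowing will require agreement across all three. Delays confined to RUSH will be classed as cargo-specific or assay-specific.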